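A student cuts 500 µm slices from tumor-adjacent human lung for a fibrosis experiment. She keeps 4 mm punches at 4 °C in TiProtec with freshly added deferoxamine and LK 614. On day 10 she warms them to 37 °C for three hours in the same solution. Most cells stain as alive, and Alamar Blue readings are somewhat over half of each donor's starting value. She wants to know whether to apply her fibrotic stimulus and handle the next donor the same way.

**1. When does this storage recipe become a concern for lung slices?**

Trouble arises after three to four weeks in the cold, followed by rewarming in the storage solution. The two iron chelators can then leave slices with roughly a half to a fifth of the metabolic activity they would have kept without them. Live/dead staining misses the loss, because cells can have intact membranes while metabolizing very little.

**2. Which detail decides her case?**

She took her punches out on day 10. Through two weeks, TiProtec preserves metabolism and fibrotic responsiveness about equally well with or without chelators. Some decline from the fresh value is expected in either version. She has also measured function after rewarming, so her judgment does not depend on the stain alone.

**3. What should she do next?**

She should apply the stimulus as planned, alongside unstimulated punches from the same donor. For the next donor, she can again add 100 µM deferoxamine and 20 µM LK 614 and follow the same ten-day schedule.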